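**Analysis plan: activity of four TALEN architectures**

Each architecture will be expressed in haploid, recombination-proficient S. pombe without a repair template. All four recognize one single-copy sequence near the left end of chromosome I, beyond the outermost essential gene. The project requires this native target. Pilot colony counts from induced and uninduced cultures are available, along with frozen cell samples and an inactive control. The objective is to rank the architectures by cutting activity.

The usual analysis equates reduced survival with cutting, but a break here may cost no viability. The tip is dispensable, and degradation can continue many kilobases inward to a repeat that gains a new end through recombination. Such rescue is plausible but unestablished at this end, so we will check it.

We will search inward to the first essential gene for repeats shared with chromosome ends. We will also measure early cutting by quantitative PCR across the target, normalized to an uncut locus, and map survivors by PCR over tens of kilobases, sequencing their junctions.

The primary endpoint will be loss of a marker inserted distal to the target. We will induce without marker selection, recover colonies on noninducing medium, and replica-plate. Each score will equal the induced fraction lacking the marker minus the uninduced fraction. PCR will distinguish loss from silencing.

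Higher scores will rank first, provided they agree with directly measured cutting. If scores saturate, we will shorten induction. Normal plating will never be taken as evidence of inactivity.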